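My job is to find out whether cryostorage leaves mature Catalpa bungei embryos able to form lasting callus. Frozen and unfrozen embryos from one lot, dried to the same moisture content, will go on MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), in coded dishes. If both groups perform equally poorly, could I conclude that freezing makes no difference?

Unequal drying would be the obvious objection, but moisture is matched. What bothers me is using a stock recipe as a measuring instrument. If it doesn't suit the species, healthy and damaged samples both score near zero, and any difference disappears.

That applies here: for unknown reasons, this medium gives only brown, dying callus from mature C. bungei embryos. With the controls already failing, I could pass a harmful storage method as harmless.

I'll put both groups on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid, in darkness, and count green, compact callus at 20 days. Roughly half the unfrozen explants should produce it, if our genotype behaves like the one described. That is the tissue to count and keep, since it can become embryogenic after a passage on DKW medium and a return to MS salts, both rich in cytokinin.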